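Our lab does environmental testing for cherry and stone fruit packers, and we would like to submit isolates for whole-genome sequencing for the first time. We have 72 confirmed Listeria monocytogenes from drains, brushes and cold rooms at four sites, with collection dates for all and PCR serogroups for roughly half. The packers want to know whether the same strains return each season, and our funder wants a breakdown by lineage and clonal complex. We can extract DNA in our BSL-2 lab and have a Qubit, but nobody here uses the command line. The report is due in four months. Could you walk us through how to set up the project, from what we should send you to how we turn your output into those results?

Sequence all 72 together using Illumina paired 150 base reads at 50-fold coverage or better. Skip the remaining serogrouping, since the genomes provide it.

Grow a purified colony overnight in BHI at 37°C, freeze a glycerol stock, and column-extract after lysozyme treatment (20 mg/mL, 37°C, 30 to 60 minutes). Aim for 30 µL at 20 ng/µL by Qubit in 10 mM Tris, confirming requirements on your quote. Ship cold with a sheet listing ID, coded site, location, date and known serogroup.

Request FASTQ reads, FASTA assemblies and QC, expecting uncontaminated genomes near 3 Mb. Query the assemblies on the BIGSdb-Pasteur website for sequence type, clonal complex and lineage, then tabulate by site for your funder. For novel types outside known complexes, request a core genome tree with references from all four lineages. Your existing serogroups help catch swaps, but follow the tree for lineage, since lineage III can be common in fruit packinghouses and sometimes types as IIb, normally read as lineage I.

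For the packers, also request a cgMLST distance matrix and within-cluster SNP analysis, or use GalaxyTrakr in your browser. Isolates within seven alleles on the Pasteur scheme are probably the same strain, whereas sharing a clonal complex is insufficient. Plot clusters by location and season, remembering that recurrence can mean persistence or reintroduction from orchards.

Allow three weeks for extraction, five for sequencing and four for analysis, leaving a month for repeats and writing. Agree on data sharing with the packers first, because public genomes are routinely compared with clinical cases.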